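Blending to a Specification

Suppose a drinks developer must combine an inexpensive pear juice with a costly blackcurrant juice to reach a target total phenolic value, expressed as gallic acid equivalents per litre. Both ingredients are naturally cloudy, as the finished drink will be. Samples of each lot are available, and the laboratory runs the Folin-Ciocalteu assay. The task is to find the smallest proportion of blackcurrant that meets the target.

The required volume fraction is x = (T − P)/(B − P), where T is the target and P and B are the pear and blackcurrant values. The answer depends heavily on whether those values represent the juices with their solids.

Analysts commonly filter or centrifuge an extract before adding reagent. Doing so can remove something like 20 to 40% of the response, apparently because some reactive matter stays attached to particles despite ultrasonic extraction. Expect a hard spin to sacrifice at least as much as a filter. Understated inputs lead the developer to buy too much blackcurrant, and the two juices cannot be assumed to share a correction factor.

Obtain P and B by moving filtration to the end. Combine 2 mL of each juice with 8 mL of ethanol and sonicate for half an hour. Stir up the sediment before making dilutions or taking aliquots, and carry the suspension through the entire Folin reaction. Once the colour has developed, push it through 0.22 μm Nylon 66 and read at once at 760 nm. Space the tubes so that slow filtration does not lengthen some incubations. Put gallic acid standards and reagent blanks through the same operations. Subtract the calibration intercept from the blank-corrected absorbance, divide by the slope, and multiply by the total dilution, including the fivefold extraction.

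Experience with this procedure covers little variety in juices or membranes, so verify it before fixing a recipe. Assay each ingredient in both orders and compute the percentage deficit, 100 × (1 − value with prior clearing/value with final clearing). Soluble spike recovery is no substitute. Look for dye retention by comparing filtered and unfiltered reacted standards, measure background in a filtered sample without colour reagent, and require agreement between two dilutions.

Finally, solve for x and assay the blend in the same way. State the order of operations in the specification, and note that the value includes reductants such as blackcurrant's vitamin C.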